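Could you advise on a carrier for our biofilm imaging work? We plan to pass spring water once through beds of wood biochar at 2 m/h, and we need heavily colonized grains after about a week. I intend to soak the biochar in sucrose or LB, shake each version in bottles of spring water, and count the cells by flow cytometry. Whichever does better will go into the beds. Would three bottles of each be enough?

Put those replicates into small beds running at 2 m/h. Bottles can pick the wrong soak: with activated carbon in groundwater, LB wins mineral-limited batches, yet sucrose gives about fivefold more biofilm under once-through flow, peaking briefly around day eight. Biochar in spring water may behave differently, so compare untreated, LB, sucrose, and sucrose with trace nitrogen and phosphorus. Count attached cells per dry gram, and effluent cells, on days four and eight. Use plain sucrose if it wins, supplement it if it wins only with nutrients, and take LB if sucrose loses both ways.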